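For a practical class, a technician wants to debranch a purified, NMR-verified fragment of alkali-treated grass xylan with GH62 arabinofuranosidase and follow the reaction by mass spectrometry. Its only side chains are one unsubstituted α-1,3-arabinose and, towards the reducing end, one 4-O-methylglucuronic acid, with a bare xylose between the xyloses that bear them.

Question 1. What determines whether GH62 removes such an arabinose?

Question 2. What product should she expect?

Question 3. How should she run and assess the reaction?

Answer 1. Removal can depend on what the neighbouring xylose carries, as well as on the arabinose's own linkage. GH62 enzymes remove single α-1,3-arabinoses, but in short grass xylan fragments at least one leaves them when they occupy consecutive xyloses. That enzyme also leaves the arabinose in a fragment with methylglucuronic acid on the very next xylose towards the reducing end. With such substrates, or with unknowns, one would digest a separate aliquot with GH51. One would also try both enzymes on known fragments before inferring spacing, since the effect is not consistent across laboratories.

Answer 2. She should expect the same acidic oligosaccharide minus its arabinose. The fragment has no second arabinose, and a bare xylose separates the arabinose-bearing residue from the acid-bearing one. With that gap, even the GH62 that fails beside the acid removes the arabinose. The arabinose also has no xylose cap to protect it. The ordinary prediction from linkage is therefore right, and because the structure is already known, she has no spacing to deduce.

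Answer 3. She should dissolve the fragment in a buffer suited to the enzyme and divide it between two tubes. One receives GH62 at 2 μM, and the other receives the same volume of buffer. After 24 h at 21 °C, she should stop the reaction, remove the protein and prepare both samples identically for mass spectrometry. The control should retain the starting ion. In the digest, the corresponding underivatised product should be lighter by 132 Da, the mass of one pentose residue, with the methylglucuronic acid still attached. Loss of the starting ion together with the appearance of that product shows debranching.

A GH51 digest would add nothing to this demonstration, so she should run the class with GH62 and the buffer control.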